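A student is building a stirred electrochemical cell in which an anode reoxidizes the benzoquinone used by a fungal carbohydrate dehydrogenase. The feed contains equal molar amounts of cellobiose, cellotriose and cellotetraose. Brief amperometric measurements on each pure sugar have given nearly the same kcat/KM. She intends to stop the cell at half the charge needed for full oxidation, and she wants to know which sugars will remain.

**1. Can she assume that half of each sugar will remain?**

No. That forecast rests on vA/vB = (kcat/KM)A[A]/((kcat/KM)B[B]), and apparent constants from brief assays can understate how strongly longer chains are favored in a blend. Even matching time courses on pure sugars would leave the question open, and total charge cannot show which sugar supplied the electrons. The evidence is limited to one enzyme and chains of two to four residues, and is largely semi-quantitative, so she must find the direction and size of any preference herself.

**2. Which experiment will tell her?**

Above all, she must follow every sugar and acid in the mixed feed, in the working cell.

- She runs the blend and each sugar alone in triplicate, starting at 5 mM per sugar with her intended mediator concentration and potential.
- She uses about 1 mU of dehydrogenase per micromole of reducing ends, so the blend receives triple the enzyme, and ensures that regeneration keeps pace.
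- She samples at 1, 3, 7 and 24 hours, shifting these times after a pilot, because finished reactions conceal preferences.
- She quantifies all six compounds by hydrophilic interaction chromatography with evaporative light scattering detection, giving each its own quadratic calibration. Complete oxidation with an oligosaccharide oxidase and catalase supplies acid standards.

**3. How should she interpret the data?**

She first confirms that sugar plus acid is constant at each chain length, since a contaminating hydrolase also makes long chains vanish. She then calculates f = acid/(acid + sugar) and, for each pair, S = ln(1 − fA)/ln(1 − fB). Simple competition predicts a steady S matching the kcat/KM ratio within both uncertainties. If S drifts, she tests the effect of added acids. The composition measured near half of total conversion answers her original question.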